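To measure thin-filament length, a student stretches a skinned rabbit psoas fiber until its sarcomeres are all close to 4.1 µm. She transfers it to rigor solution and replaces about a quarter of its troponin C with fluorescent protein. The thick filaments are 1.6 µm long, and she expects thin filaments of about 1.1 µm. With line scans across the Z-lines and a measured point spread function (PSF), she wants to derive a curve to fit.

Hastily assigning separate I-band and A-band densities would invent a boundary. Rigor exchange can favor sites outside overlap when part of a filament lies within the crowded lattice, although findings vary between labs. Here the thin filaments stop 2.05 − 1.1 = 0.95 µm from the M-line, beyond the thick-filament tips at 0.8 µm. Nothing overlapped during exchange.

Equal access implies constant density, so intensity equals background plus a box of width 2L, centered on the Z-line and convolved with the PSF. Fit the length L as usual, and check the residuals for unevenness.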